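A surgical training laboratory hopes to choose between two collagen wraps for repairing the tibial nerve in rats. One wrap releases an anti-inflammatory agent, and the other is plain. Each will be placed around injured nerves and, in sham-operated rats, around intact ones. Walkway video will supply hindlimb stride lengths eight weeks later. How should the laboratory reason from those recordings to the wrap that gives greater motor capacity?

Each stride arises from ability, pace, habit and sensation together, so shorter need not mean weaker. Female mice lacking Mir21, after 12 weeks of cervical cord compression, stride shorter than wild types yet do better at swimming and on a rotating rod. Should that carry over to rats, which remains to be checked, gait would pick the wrong wrap.

Separate the contributions: match walking speeds for pace, test both sham groups for baseline gait, count filament-evoked paw withdrawals for sensation, and measure swim speed for performance. Keep gait if swimming agrees. Otherwise, present both results separately.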